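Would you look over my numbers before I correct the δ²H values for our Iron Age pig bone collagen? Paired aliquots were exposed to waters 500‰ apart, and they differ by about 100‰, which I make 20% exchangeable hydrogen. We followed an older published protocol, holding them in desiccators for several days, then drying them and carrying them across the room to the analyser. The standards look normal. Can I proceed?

Yes, you can. The published 17–25% misleads when collagen is equilibrated online, in an evacuated autosampler for two hours at 60°C, where about 6% is expected. Your aliquots were equilibrated in desiccators and transferred afterwards, so the offline literature is the matching comparison, and 20% fits it.

Use each sample's measured f in (δtotal − f × δex)/(1 − f). Here δex = α(δwater + 1000) − 1000, and your arithmetic took the fractionation factor α as 1. Fractions vary among laboratories, so confirm yours with a repeat pair.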